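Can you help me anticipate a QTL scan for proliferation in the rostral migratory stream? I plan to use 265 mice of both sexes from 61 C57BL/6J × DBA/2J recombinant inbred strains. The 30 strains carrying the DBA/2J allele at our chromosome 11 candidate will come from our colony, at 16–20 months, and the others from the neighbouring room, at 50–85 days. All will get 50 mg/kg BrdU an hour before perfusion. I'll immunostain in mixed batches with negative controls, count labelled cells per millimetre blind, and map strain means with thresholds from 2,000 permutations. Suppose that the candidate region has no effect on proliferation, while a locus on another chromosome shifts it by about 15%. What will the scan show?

Every strain with the DBA/2J allele at your candidate will be 16–20 months old, and every strain with the C57BL/6J allele will be two to three months old. Age and housing room are therefore perfectly confounded with chromosome 11 genotype.

A few weeks' difference, or ages scattered across genotypes, would mostly add noise. Here, though, proliferation in the subventricular zone and rostral migratory stream falls substantially over the age gap, by roughly half or more. That is several times your real 15% effect, and it all lines up with one marker.

As a rough illustration, suppose young strains average 100 cells per millimetre and old strains 50, with a standard deviation of 10–15 among strains within each group. Chromosome 11 would then explain about 75–85% of the variance, giving a LOD of around 20 against a threshold near 3.5–4. Blind counting and mixed staining batches won't prevent this, because the difference in labelled cells is real. Permutations won't either, since shuffling breaks the link between age and genotype that produced the peak.

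So the scan will show a large, highly significant, false QTL centred on your candidate, with the DBA/2J allele apparently lowering proliferation. The true locus will explain only a few percent of the inflated variance and will probably miss significance. Mapping log counts with cohort as a covariate could recover it, depending on the remaining strain variation. That adjustment can't test your candidate, however, because removing the cohort effect also removes any effect of that genotype.

Before perfusing, arrange for both allele groups to be sampled at the same age, for example by breeding 50–85-day-old animals from your 30 strains, and house them together or balance them across rooms. The chromosome 11 peak should then disappear, giving the real locus a fair chance of detection.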